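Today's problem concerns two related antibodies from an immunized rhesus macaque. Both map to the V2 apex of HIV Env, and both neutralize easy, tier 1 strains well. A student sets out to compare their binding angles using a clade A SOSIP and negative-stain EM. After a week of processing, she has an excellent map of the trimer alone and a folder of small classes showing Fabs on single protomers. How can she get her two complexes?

She may think that her Fabs tore the trimers apart. But remember that a flower can open without dropping its petals. Env can rotate its protomers outward, stay together and keep V1V2 over V3. We call this occluded-open, and it exposes parts of V2 that her closed trimer hides.

Her key question is whether neutralization gets better without the N156 glycan, which helps secure the apex. The gain can be as large as about a hundredfold. Weak tier 2 activity and reliance on strand C add to the case. Next she should reconstruct those small classes and lay them over closed and occluded-open models. Do the Fabs hit a neighbor only in the closed one?

If so, here is the move to remember. She makes N156Q and keeps the rest of the stabilization. She keeps N160 too, because these antibodies can suffer without it. Complexes that she could never find may now stand out in the averages.

Can she use her usual PGT145 column? Only after checking binding, because some N156 mutants barely bind PGT145 and make more non-native particles. If hers binds weakly, 2G12 is an option, provided it recognizes her Env. Either way, she runs size exclusion and looks for intact trimers by EM before adding Fab.

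She then tries 10 µg of trimer with 36 µg of Fab in 100 µL, overnight at 22°C. She dilutes, fixes for five minutes in 0.08% glutaraldehyde, quenches with Tris, concentrates and stains. She compares each map with both models and checks that its protomer reconstruction agrees in epitope and angle. Parent plus Fab tells her whether the glycan mattered, and mutant alone lets her look for spontaneous opening. Pictures of complexes cannot say whether opening or binding came first.

The evidence here is slim, and she may need another strain, checked just as carefully. And don't expect this to help classic apex broadly neutralizing antibodies. They like closed trimers and generally need N156.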